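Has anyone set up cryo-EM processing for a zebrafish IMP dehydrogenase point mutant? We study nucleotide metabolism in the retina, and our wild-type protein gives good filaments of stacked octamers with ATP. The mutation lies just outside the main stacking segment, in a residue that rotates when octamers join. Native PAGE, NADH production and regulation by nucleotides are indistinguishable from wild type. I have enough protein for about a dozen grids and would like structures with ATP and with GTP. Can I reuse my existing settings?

Set up your first pick for free octamers. A residue that rotates on assembly counts as part of the interface even outside the main stacking segment, and changing it can leave almost no filaments on a grid. A tracer would then skip most of your sample.

Your assays cannot exclude this. A building block that catalyzes and responds to regulators by itself gives normal kinetics, and oligomer bands do not show that long filaments will be present after freezing. I would proceed as follows.

1. Confirm the residue's role on the filament model, looking at its movement and any backbone contacts it supports.

2. Run thermal unfolding on mutant and wild type together, including a nonpolymerizing control if you have one. Calculate ΔTm = Tm(mutant) − Tm(wild type). A fall of several degrees or more is another warning, but it is no cutoff, since a less stable domain also melts early. For enzymes in which heat relieves autoinhibition, also compare half-activation temperatures after preheating.

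3. Check solubility with each nucleotide before spending grids, and screen each condition separately. A ligand may restore some short filaments or precipitate the protein.

4. Blob-pick at the octamer's dimensions, with a box about 1.5–2 times its longest axis. Add a larger pick for two stacked octamers, and leave helical symmetry off.

5. Examine raw micrographs and reference-free classes. Bring back your tracing settings only if filaments are visible.

6. If they are absent, compare wild type frozen at the same concentration in the same buffer. Mass photometry or a concentration series can help you tell weak association from damage on the grid.

This advice comes from preliminary imaging of another enzyme, and some interface mutants polymerize well. Your own screening should settle the workflow, and it will not by itself tell you what the protein does in the retina.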